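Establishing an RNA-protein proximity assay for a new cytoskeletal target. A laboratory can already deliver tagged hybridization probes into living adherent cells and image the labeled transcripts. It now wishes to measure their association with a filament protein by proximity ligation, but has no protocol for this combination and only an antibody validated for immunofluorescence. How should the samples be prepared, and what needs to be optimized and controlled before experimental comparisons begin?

Deliver the probes, allow 15 to 30 minutes' recovery, and optimize fixation first. Hybridization is already complete, so fix to suit the protein. For intermediate filaments or microtubules, start with methanol for ten minutes, then acetone for two, both at minus 20°C, whereas phalloidin requires aldehyde fixation. Paraformaldehyde can reduce RNA-vimentin ligation signal while immunofluorescence looks unchanged. Other targets may differ, so compare methanol/acetone against 1% paraformaldehyde for ten minutes followed by 0.2% Triton for five. Choose by specific ligation signal, checking probe retention and filament integrity.

Use anti-tag and anti-filament antibodies from different species, starting two- to twentyfold more dilute than for immunofluorescence and titrating each in threefold steps for well-separated puncta over minimal background. Include no-probe, untagged-probe, scrambled-probe and omitted-primary controls, target knockdown or filament disruption, and a known positive pair such as poly(A) with its binding protein. If signal remains weak, try another epitope.

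Then hold conditions constant and count puncta in z-stacks of at least 30 cells in each of three experiments, normalizing to probe volume. Puncta indicate proximity rather than direct binding.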